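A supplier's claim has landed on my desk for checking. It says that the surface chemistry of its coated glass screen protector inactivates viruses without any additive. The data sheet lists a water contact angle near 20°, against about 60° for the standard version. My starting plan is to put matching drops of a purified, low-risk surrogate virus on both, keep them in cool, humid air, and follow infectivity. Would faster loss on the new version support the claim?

It wouldn't be enough. At these angles and in this air, I should expect roughly five to ten times shorter survival on the more wettable glass. The candidates are thinner coverage as the drop spreads, quicker drying, the coating's chemistry, and virus being harder to rinse off. I favor thinner coverage as a contributor, given that units per area control the survival of purified influenza virus and feline calicivirus on plain glass. But it predicts only about a factor of two here, and any of the other three might supply the balance.

The key job is to see whether the gap survives at equal density.

First, I'll photograph drops beside a scale on both protectors and clock their drying. Each result will carry its density, calculated as concentration × volume / wetted area.

Second, I'll run two arms on each protector. One keeps my original drops. In the other, concentration equals target density × footprint / drop volume. If 4 µL covered 18 mm² on one and 8 mm² on the other, a target of 5,000 units/mm² would call for 22,500 and 10,000 units/µL. That won't even out drying times. Alternatively, I could wet the same marked area on each with the same dose and volume.

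Third, I'll recover virus from some pieces the moment they are dry. Unequal recovery would need sorting out before I interpreted the curves.

Fourth, I'll hold everything at one temperature and humidity, sampling from deposition until the assay is negative. I'll regress log titer on log time without the zero point, then report when each fit crosses a single detection limit, with confidence intervals.

If matching erases the difference, I'll credit spreading. If a difference persists with equal recovery, I'll report an effect of the material or of drying, which still falls short of proving the supplier's chemistry. I won't endorse the claim on the original drops alone.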